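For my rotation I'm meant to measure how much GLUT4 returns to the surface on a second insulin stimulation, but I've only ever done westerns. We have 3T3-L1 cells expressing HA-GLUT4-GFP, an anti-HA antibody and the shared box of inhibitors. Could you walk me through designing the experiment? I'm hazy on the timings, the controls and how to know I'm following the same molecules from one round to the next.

Label surface GLUT4 with anti-HA during the first stimulation, then detect its return with fluorescent secondary on unpermeabilized cells. Only molecules exposed in round one carry antibody, so you're following the same population.

1. Use adipocytes on coverslips, 8 to 12 days into differentiation, and serum-starve for two hours.
2. Give 100 nM insulin for 30 minutes at 37°C with anti-HA, starting around 5 to 10 µg/mL.
3. Wash thoroughly and chase in warm serum-free medium for two hours, changing it several times.
4. Restimulate for 0, 5, 15 and 30 minutes without further anti-HA.
5. Fix separate coverslips after round one and at each restimulation time in 4% methanol-free formaldehyde for ten minutes. Block and stain with far-red secondary, without detergent.
6. Image at least 50 cells per condition at fixed settings, on three separate days. Divide background-subtracted far-red by GFP to correct for expression.

Your key control is a mock second stimulation. Subtract it from the restimulated value and divide by the round-one value to get relative return. Also include no primary, no first insulin, and permeabilized samples before and after the chase to check for antibody loss. From the inhibitor box, 100 nM wortmannin added 30 minutes before round two should block the response.

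Pilot the washout first. If surface signal stays high, lengthen the chase or use 10 nM insulin initially.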